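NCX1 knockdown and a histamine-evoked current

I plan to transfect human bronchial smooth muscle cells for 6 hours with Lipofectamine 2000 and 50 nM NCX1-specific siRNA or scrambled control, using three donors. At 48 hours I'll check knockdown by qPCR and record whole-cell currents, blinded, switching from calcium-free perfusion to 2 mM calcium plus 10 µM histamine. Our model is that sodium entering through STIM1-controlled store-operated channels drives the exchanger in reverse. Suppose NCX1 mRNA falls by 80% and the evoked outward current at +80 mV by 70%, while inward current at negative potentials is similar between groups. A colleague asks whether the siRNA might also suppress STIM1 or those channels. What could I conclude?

Your colleague's alternative makes a prediction you can follow through the pathway. Histamine empties stores, STIM1 opens channels, sodium enters, and NCX1 exchanges three internal sodium ions for one external calcium ion, generating outward current. Suppressing any step could shrink that current, and NCX1 qPCR alone wouldn't tell you which.

However, the upstream steps leave their own signal. At negative potentials, cation entry through store-operated channels gives inward current, while reverse exchange is disfavoured. If the siRNA suppressed STIM1 or the channels enough to remove 70% of the outward response, you would expect a substantial inward loss as well. You see none. Other conductances could conceal a modest change, but concealing a large one would require them to dominate the inward current or compensate closely. Checking its sensitivity to a store-operated channel blocker would settle that.

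The other possible gap lies between message and protein, since existing NCX1 can outlast its mRNA at 48 hours. That would leave residual current and understate the exchanger's contribution, so it could explain some of the remaining 30% but would not create the reduction.

You can reasonably conclude that NCX1 is required for most of the evoked outward current, and tell your colleague that the preserved inward current makes substantial suppression of STIM1 or its channels unlikely. STIM1 and Orai1 measurements, or a second siRNA, would reinforce this. The result fits your model, although showing that store-operated sodium entry actually drives the exchanger requires perturbing that entry, since pipette sodium can also support reversal at +80 mV.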